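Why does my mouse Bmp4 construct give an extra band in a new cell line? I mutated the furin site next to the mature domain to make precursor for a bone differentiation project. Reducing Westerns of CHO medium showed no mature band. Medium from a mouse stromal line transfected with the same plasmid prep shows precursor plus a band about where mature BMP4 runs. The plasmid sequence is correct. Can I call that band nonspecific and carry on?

No, because a site mutant can resist one line's proteases and be cut by another's. Human GDF15 R193A does this, remaining largely precursor in SW480 while producing mature-sized protein in Caco-2. A second motif is the suspected but unproven route, and it is unclear how often other proteins behave similarly.

Search your full precursor, mature region included, for pairs of arginines with two residues between them. Estimate each product at 0.11 kDa per residue plus glycans and tags, and check that it keeps your epitope. A nearby cut can look just like normal maturation.

Most importantly, blot medium from both lines carrying empty vector, wild type or mutant. The empty vector and a tag on the mature chain will distinguish endogenous BMP4 from yours. Within each line, compare mature / (mature + precursor) between mutant and wild type.

If the band comes from your construct, test convertase and metalloproteinase inhibitors separately, and mutate the candidate site, checking that secretion survives. Unless mature protein becomes negligible, switch line or construct before attributing differentiation to the precursor.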